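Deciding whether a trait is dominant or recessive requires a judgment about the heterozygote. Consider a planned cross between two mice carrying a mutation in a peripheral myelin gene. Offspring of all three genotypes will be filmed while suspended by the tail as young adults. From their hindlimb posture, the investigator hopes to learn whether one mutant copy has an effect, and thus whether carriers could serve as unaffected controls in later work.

The apparent mode of inheritance can depend on how long the animals are observed. Mice homozygous for a mutation that increases L-MPZ keep their hindlimbs closed throughout suspension. Heterozygotes, which have mild neuropathy, tend to stay spread at 1–2 minutes and are narrower than wild types by 4–5 minutes. Most wild types remain spread for six. A 30-second clasping test would thus probably make the trait look recessive and admit affected carriers to the control group. This time course is known for ten-week-old C57BL/6J mice of that one model, and is something to check for in a new cross.

A short test suffices for homozygotes that close immediately while wild types stay spread. For carriers and their wild-type littermates, obtain ethical approval for six continuous minutes of filming, and release any animal that becomes distressed. Settle the anatomical landmarks and frame selection in advance. An observer unaware of genotype then measures the angle between the hindlimbs at 1–2 and 4–5 minutes, with the late angle designated the primary outcome. Genotypes are compared as groups within each window, since there is no established boundary between normal and abnormal individuals.

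The longer procedure is workable, but its superiority rests on inference rather than direct comparison. The first 30 seconds of each video should therefore be scored for both clasping and angle. Clear separation at that stage justifies a brief test with the successful measure, whereas separation only later justifies the full duration.

A late difference should be corroborated by motor nerve conduction and by rotarod testing at 20 rpm in three five-minute trials. Motor impairment is the likely explanation for late closure, and deficits in these tests strengthen it. They do not exclude more passive hanging, as mice become immobile during long suspensions.

If carriers never differ, report that no postural effect was detected, and examine conduction or histology before treating their nerves as normal. If they do differ, even only late, do not describe the trait as fully recessive, and use wild-type littermates as the controls.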